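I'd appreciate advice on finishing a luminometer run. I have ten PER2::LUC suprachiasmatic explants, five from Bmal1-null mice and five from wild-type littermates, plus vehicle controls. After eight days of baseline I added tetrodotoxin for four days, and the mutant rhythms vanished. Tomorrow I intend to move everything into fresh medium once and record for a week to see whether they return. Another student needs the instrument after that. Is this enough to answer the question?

Go ahead with your single medium change and one week of recording. Extra time becomes necessary when Bmal1-null explants have spent days in the cAMP pathway inhibitors MDL-12,330A or H-89, after which they generally need a second washout to restart. You used tetrodotoxin, and both genotypes can be expected to resume their rhythms as soon as it is removed. There is no reason to hold the instrument for another round.

Tomorrow, set each membrane in a new dish with 1.2 mL of warm medium containing 0.1 mM luciferin and no blocker. Do the same for the vehicle controls, seal everything, and return it to 36 °C.

When the week ends, subtract the slow trend and check that peaks recur beyond the first response to fresh medium. Judge each explant against its own eight-day baseline. Your wild types should be close to 24 hours, whereas the mutants will probably be faster on average and much less regular. That irregularity is normal for them. Report how many of each genotype recovered, and hand over the luminometer as planned.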